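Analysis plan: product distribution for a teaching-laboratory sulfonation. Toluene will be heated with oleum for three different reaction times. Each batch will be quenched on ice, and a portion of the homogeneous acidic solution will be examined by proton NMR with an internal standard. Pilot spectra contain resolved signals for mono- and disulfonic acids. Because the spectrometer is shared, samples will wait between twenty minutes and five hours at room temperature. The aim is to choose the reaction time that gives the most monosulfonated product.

Each spectrum will be taken to represent its batch at the quench. Waiting time matters when a ring is activated enough to lose sulfonic acid groups without heating. Hydroxyl-rich emodin is such a case, since its crude di- and trisulfonic acids fall back to one monosulfonic acid within about three hours in acetonitrile/hexane. The substrate here is toluene, which has only a weakly activating methyl group. Its sulfonic acids need hot aqueous acid to desulfonate, so the queue will not alter the ratios, and no holding step or post-quench time course is needed.

Spectra will be acquired with a relaxation delay of at least five times the longest T₁. For each species, a resolved integral I will be divided by its proton count n, and mole fractions will be calculated as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ). Yields will be obtained from the internal standard, with positional isomers reported separately.

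The reaction time with the highest monosulfonic acid yield will be selected. If every batch contains too much disulfonic acid, the temperature or reagent strength will be lowered.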